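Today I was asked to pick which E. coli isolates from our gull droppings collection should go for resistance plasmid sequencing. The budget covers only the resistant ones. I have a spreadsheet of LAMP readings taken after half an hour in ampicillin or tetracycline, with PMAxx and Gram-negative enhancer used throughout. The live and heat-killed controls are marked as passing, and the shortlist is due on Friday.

My shortlist could omit the very isolates we want. Enhancer can extinguish resistant cells' signal after ampicillin, and those drug-free controls would never show it. Before excluding anything, I will expose known resistant and susceptible strains to each antibiotic and compare PMAxx with and without enhancer. I want resistant cells near the live reading and susceptible cells negative, which probably means omitting enhancer for ampicillin and keeping it for tetracycline. Then I will rescreen alongside both exposed strains. Since that expectation is thinly supported, I will check exclusions by broth microdilution.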